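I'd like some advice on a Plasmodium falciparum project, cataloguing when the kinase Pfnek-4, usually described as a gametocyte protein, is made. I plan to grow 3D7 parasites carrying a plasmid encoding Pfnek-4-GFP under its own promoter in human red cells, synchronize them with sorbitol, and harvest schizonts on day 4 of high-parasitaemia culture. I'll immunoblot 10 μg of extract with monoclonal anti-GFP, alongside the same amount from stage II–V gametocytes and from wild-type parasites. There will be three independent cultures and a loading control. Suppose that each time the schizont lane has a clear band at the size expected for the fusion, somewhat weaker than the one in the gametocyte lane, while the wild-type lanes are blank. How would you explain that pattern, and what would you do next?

The likeliest explanation is that Pfnek-4 is also made in schizonts, or a subset of them, so it is not confined to gametocytes. Next I would image the cultures to see which cells make it.

Blank wild-type lanes and the correct size identify the band as the fusion. Crowded cultures do produce gametocytes, and these can survive sorbitol, so some could be in your harvest. However, you are loading equal protein, and the schizont band is only somewhat weaker. A few percent contamination would give roughly a few percent of the gametocyte signal. To explain your band, gametocytes would have to make up a large share of the preparation, which would be obvious on a routine smear.

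The blot cannot distinguish moderate expression in all schizonts from strong expression in some. Use GFP fluorescence with a nuclear stain to count positive multinucleate cells. If only a subset glows, sort positives and negatives and compare their gametocyte output, since high parasitaemia favours sexual commitment and Pfnek-4 might mark committed schizonts.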